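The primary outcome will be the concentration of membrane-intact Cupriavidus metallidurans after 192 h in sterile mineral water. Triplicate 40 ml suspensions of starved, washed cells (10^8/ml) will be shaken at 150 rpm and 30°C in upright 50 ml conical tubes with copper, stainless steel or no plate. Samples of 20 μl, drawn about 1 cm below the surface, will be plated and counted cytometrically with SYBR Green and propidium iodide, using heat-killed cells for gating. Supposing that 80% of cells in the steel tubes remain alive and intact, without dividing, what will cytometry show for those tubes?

Cytometry should show about 8 × 10^7 intact cells/ml in the steel tubes, appearing as SYBR Green-positive events outside the heat-killed, propidium iodide-positive gate. Sampling near the surface would undercount if cells settled during the eight days. However, single cells of this size sink only a few millimetres a day, roughly, and even modest circulation at 150 rpm far outpaces that, so the samples will be representative. Each tube holds about 4 × 10^9 cells, so attachment to the walls and steel should remove only a small share. We will therefore read this value as about 80% survival and use it as the reference for the copper tubes.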